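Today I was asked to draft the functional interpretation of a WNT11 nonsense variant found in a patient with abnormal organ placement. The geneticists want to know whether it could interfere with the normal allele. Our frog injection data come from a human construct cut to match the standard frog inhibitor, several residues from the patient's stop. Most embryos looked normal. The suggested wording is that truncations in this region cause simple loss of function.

A rushed report would assign the behavior of our stand-in to a protein we have never tested. Nearby endpoints can differ sharply. Human WNT11 ending at the aligned residue 283 is scarce and weak, whereas ending at 271 makes it a stronger inhibitor. Frog Wnt11b responds to that shortening in the opposite direction, so I cannot reason from homology or the conserved cysteine.

I need the patient's exact endpoint, plus 271 and 283, with no added residues. I will inject equal mRNA doses dorsally into siblings, alongside full-length WNT11 and the frog inhibitor. Using a shared epitope, I will compare loading-corrected human protein levels with full length.

Then I will count left, right, bilateral and absent pitx2c separately. More absence would support interference, while bilateral staining would suggest retained activity. Little protein and little effect would fit loss of function. If it inhibits, I will check organizer nodal1 using plasmid and attempt rescue.

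For now I will write that the mechanism is unresolved. Even these overexpression assays cannot establish what happens at the patient's natural dosage.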